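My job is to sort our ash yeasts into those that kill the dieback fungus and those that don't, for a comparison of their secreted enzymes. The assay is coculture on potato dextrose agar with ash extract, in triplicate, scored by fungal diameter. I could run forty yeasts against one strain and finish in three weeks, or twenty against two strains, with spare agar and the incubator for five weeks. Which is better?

Forty would give bigger groups, but only useful ones if the labels are true. I'd be assigning a label about survival from a number about expansion. Whenever death can follow a period of growth, the dead may end up as large as the living.

That applies to this fungus, possibly because lysis sets in after the colony has formed. My supposed killers would include yeasts that just delay it, and real killers would land in the comparison group. An enzyme associated with killing could turn up equally in both, and I'd dismiss it. More yeasts wouldn't repair that.

I'll take the second option and spend the extra fortnight finding out what is alive. Once diameters are recorded, each plate will supply one plug of fungus, cut with the same borer at the same position, clear of the yeast, for transfer to fresh medium. I'll score growth beyond the plug against that from fungus-only plates, and flag any transfer that sprouts yeast. One of my twenty places goes to a known non-antagonist, so that I don't count an ordinary neighbour effect as activity. The groups will be defined by regrowth, with inhibition recorded alongside, and defined strain by strain, because a yeast may be a killer of only one.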